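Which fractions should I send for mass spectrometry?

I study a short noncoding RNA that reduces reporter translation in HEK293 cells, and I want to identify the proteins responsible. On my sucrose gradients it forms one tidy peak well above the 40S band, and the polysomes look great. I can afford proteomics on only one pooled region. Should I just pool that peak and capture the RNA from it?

People usually pool wherever the RNA peaks on a native gradient, but that may just be where it lands after falling off ribosomes. You could spend your budget on a remnant of the complex. A few tenths of a percent of formaldehyde won't settle the matter, since fragile contacts can need around 2%.

Before pooling, treat dishes with cycloheximide and expose them to 0, 0.5, 1, 2 and 3% methanol-free formaldehyde in serum-free medium, for 10 minutes at room temperature. Stop with 100 mM glycine and wash cold. Strongly fixed cells are hard to break, so sonicate them in lysis buffer on ice, starting with five 10-second pulses near 30% output. You will still have polysomes afterwards.

On each gradient, sum your RNA from 40S to the bottom and divide by the sum over all fractions. Go up in dose until that number stops climbing or further fixation spoils lysis. Fatter peaks are normal.

The 2% figure rests on one RNA in one cell line, so let your own series decide. If the RNA shifts, pool its ribosomal fractions, and validate hits without fixative because neighbours get cross-linked too.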